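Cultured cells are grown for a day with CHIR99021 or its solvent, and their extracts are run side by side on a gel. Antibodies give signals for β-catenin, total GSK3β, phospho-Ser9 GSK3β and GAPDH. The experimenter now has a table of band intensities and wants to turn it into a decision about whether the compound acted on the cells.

Each unsaturated signal is proportional to abundance multiplied by the amount loaded. Dividing by a stable reference cancels loading, so fold change is F = (band/GAPDH) treated ÷ (band/GAPDH) vehicle.

Total GSK3β cannot be that reference, because CHIR99021 can lower it, as in SH-SY5Y cells after 24 hours at 10 µM. The phospho/total ratio changes by F(phospho)/F(total), so unchanged phosphoprotein over halved total gives 1/0.5 = 2.

Therefore, compute F separately for each target. Accept the treatment when β-catenin rises beyond vehicle variation with comparable loading, and allow total GSK3β to fall.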